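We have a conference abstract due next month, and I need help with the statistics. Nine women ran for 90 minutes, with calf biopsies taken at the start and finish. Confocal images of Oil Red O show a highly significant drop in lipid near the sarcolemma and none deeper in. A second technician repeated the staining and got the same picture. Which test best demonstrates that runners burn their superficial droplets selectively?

No test on those images can demonstrate it. Oil Red O skews signal towards the sarcolemma and can leave deeper losses undetected, and your second technician would have reproduced that bias. Spend the month staining leftover sections with BODIPY 493/503, or obtain electron microscopy. Measure lipid as a percentage of each region's area, then test the region-by-time interaction. BODIPY is only partly validated, but it may reveal a comparable fall deeper in. If you cannot do either, leave out "selectively" and write that superficial staining decreased while central depletion may have been missed.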